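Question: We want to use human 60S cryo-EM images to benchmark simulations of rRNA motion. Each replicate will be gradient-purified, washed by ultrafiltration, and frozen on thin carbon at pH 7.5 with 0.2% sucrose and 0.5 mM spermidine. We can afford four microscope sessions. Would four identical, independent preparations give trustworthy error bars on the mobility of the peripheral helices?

Best answer: All four would share a step that depletes a possible protectant, and your measurement is of disorder. Unprotected complexes can be partly disrupted by the surfaces they touch. Since that happens in every repeat, agreement between repeats cannot expose it.

In your case the depleted substance is sucrose. With so little, free 60S can lose order in its outer rRNA while still refining to 2 Å on carbon, possibly because of the filter membrane or the air–water interface. You could get tight error bars around inflated mobility, and reject a good simulation as too stiff.

Spend the first session testing more sucrose. Divide one pool, treating half as planned and concentrating the rest to about 2 µM in 12% sucrose. That stock can be snap-frozen to suit your booking. Dilute it tenfold to 1.2% for plunging, and screen nearby concentrations, since the best level is unknown. Compare reconstructions with matched particle counts at roughly 6 Å, and treat any disorder that sucrose removes as a likely artefact. Then use the other three sessions for independent preparations in whichever condition best preserves the periphery with adequate contrast.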